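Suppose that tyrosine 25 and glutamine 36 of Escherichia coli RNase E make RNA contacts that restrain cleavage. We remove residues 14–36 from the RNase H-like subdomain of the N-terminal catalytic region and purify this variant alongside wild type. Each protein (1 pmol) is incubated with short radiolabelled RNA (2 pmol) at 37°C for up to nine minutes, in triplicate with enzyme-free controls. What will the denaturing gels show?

Losing two restraining contacts should speed cleavage only if the rest of the enzyme stays intact, and your deletion removes 23 residues of backbone along with those side chains. This stretch belongs to the folded RNase H-like subdomain, contributing to its β-sheet and leading into the S1 region that clamps RNA. Joining residue 13 to residue 37 is therefore likely to disrupt the fold and the positioning of neighbouring parts. The catalytic aspartates remain in the DNase I-like subdomain, but they need that surrounding structure. Relief of inhibition might give roughly a severalfold gain, whereas misfolding can remove essentially all activity.

Handling could disguise this damage. Concentration and warming to 37°C may aggregate a destabilised variant, so 1 pmol of protein need not be 1 pmol of enzyme. Purification from E. coli can also carry over host nucleases, including native RNase E. With only two substrates per protein, slight contamination could give faint products, though it is unlikely to mimic hyperactivity.

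I expect the wild-type lanes to show full-length RNA giving way to discrete shorter products over nine minutes. The variant lanes will probably show little or no cleavage, resembling the enzyme-free controls, assuming you recover soluble protein. That would say nothing about whether Tyr25 and Gln36 restrain cleavage. To test this, make Y25A, Q36A and the double substitution, check folding and assembly by circular dichroism and size exclusion, and purify a catalytically impaired variant alongside to reveal contaminating activity.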